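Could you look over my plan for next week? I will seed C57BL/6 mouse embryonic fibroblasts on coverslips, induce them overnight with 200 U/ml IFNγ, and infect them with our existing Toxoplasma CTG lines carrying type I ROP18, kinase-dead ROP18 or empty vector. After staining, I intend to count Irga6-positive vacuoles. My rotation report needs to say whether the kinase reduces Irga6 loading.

Make your main comparison at 0.3 U/ml IFNγ, keeping the 200 U/ml coverslips alongside. In these fibroblasts, ROP18 expressed in CTG lowers vacuolar Irga6, but the drop shows only below about 3 U/ml and is greatest at 0.3. Your planned dose would hide it.

Also measure Irga6 intensity on about 40 vacuoles per line at each dose, because a vacuole can lose much of its coat and still count as positive. Report intensity with the positive fraction, and base your answer on how active ROP18 compares with both controls at the low dose.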